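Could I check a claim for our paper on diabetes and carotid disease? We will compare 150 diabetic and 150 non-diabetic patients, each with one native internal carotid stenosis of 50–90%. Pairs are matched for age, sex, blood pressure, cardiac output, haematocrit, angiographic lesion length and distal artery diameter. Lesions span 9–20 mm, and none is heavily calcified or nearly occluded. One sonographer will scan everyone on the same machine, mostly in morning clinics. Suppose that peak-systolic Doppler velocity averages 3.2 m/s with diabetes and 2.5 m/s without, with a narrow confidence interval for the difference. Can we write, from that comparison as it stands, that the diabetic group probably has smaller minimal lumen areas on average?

Blood entering the internal carotid must all pass through the stenosis, so jet velocity is approximately flow divided by effective lumen area. At equal peak flow, velocities of 3.2 and 2.5 m/s imply an area ratio near 0.78, or a diameter about 12% smaller with diabetes. For the areas to be equal instead, the diabetic group would need roughly 28% more systolic flow through the lesion.

Upstream, matching cardiac output does not fix the share reaching one carotid. However, blood pressure and distal diameter are also matched, and each patient has only one stenosis, which removes the usual reason for compensatory flow. Stiffer arteries in diabetes could sharpen the systolic peak, but an effect this large is unlikely at matched pressure.

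Within the lesion, viscous losses depend on length and haematocrit, both of which are matched. Velocity can fall as a vessel approaches occlusion, reversing the relationship, but such lesions are absent. So is heavy calcification, which could hide the fastest part of the jet. Plaque shape may alter jet contraction in individuals, though nothing stated suggests a large systematic difference.

Downstream, poorer collaterals could increase the flow carried by a given stenosis, whereas diabetic small-vessel disease would tend to reduce it. Neither gives good reason to expect a net excess of 28%. At the probe, one sonographer and one machine make angle errors broadly common to both groups, and clinic timing is a minor influence beside a difference of 0.7 m/s. The remaining uncertainties affect the size of the area difference much more than its direction.

Yes, the comparison supports the claim with reasonable confidence. Suitable wording is: “The higher peak-systolic velocities indicate that the diabetic group probably has smaller minimal lumen areas on average.”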